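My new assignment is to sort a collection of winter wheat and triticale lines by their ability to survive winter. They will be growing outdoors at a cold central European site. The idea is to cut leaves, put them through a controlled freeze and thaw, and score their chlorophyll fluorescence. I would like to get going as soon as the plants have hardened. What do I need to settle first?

The date comes first, and my instinct to start promptly is wrong. Even after plenty of frost, leaves cut in December or January are mostly poor guides to which plants will live. February leaves do better. Hardening plants in a chamber above freezing might not give me a useful ranking either, so I won't bank on that shortcut.

For each line I need ten sound leaves, bagged with ice. The freezer will run in darkness from 0 to −18 °C at 1.5 °C per hour, stay there four hours, and return equally slowly to 2 °C. After 30 minutes of dark adaptation at room temperature, I'll record the OJIP rise and rank on TRo/CS, ETo/CS, RC/CSo and RC/CSm.

Those four tend to run opposite to dissipation in late winter, but that pattern won't reliably tell me whether a run predicts well. I should expect correlations with survival between about 0.4 and 0.8, which argues for broad hardiness classes. I'm reserving the freezer for the third week of February.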